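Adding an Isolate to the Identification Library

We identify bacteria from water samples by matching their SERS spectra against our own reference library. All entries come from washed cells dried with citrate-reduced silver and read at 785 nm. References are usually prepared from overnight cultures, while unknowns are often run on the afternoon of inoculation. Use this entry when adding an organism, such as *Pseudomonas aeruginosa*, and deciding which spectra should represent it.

1. Record spectra at roughly 3, 6 and 24 hours from a fixed inoculum. Drying apparently releases whatever cells contain, so secreted pigments can dominate despite washing. An overnight reference may then fail to match the same organism harvested younger.
2. Ignore broth colour when grouping spectra. Pyocyanin can dominate in late exponential phase but be negligible earlier and in blue-green stationary cultures.
3. Adjust harvests to optical density 0.3 and confirm by plating, because loading changes patterns in ways that scaling cannot fix.
4. Compare whole spectra with pigment and nucleobase standards on our colloid. A match driven by pigment may miss other isolates of that species.
5. Check colloid, medium, filtered final wash and supernatant from undried cells in colloid, to distinguish carry-over from release.
6. Choose a harvest phase that reproduces in triplicate over three days, and use it for both references and unknowns.
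7. Repeat for new strains, media or inocula. The evidence is limited and the mechanism inferred, so timing may not transfer.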